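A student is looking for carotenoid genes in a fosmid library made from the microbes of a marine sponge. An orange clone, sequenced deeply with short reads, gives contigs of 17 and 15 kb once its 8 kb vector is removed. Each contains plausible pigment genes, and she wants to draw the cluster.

**What would most people try first, and why is it risky?** They would draw one cluster with a gap. However, the circle could hold two unrelated inserts between two vector copies, which short reads collapse.

**Does the 32 kb total justify joining them?** It does not. One backbone gives 40 kb and two give 48 kb, and lambda packages both.

**What should she do?** She should restreak, obtain long reads spanning each backbone and both flanks, and confirm the circle by digestion. Inserts separated by vector must be annotated independently.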